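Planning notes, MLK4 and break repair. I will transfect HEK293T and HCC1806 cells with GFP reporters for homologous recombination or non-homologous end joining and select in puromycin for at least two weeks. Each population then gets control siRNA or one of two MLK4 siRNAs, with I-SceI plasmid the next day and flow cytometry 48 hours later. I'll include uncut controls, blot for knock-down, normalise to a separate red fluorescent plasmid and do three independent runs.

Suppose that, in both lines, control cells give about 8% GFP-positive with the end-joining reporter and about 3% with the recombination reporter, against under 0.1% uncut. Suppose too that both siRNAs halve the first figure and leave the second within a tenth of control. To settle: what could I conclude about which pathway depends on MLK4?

My first question is whether the recombination reporter could have shown a fall. If HCC1806 were already partly defective, a further loss might be hidden. But 3% against under 0.1% uncut is at least a thirtyfold window, and a halving to 1.5% would be obvious. Masking would require the MLK4-dependent part to be missing already while substantial recombination persisted, and the same would have to hold in HEK293T, which is recombination competent. That seems unlikely.

Could knock-down instead reduce I-SceI delivery, GFP expression or cell fitness? The red plasmid accounts for transfection, and a general problem should lower both reporters. A G1 arrest should chiefly hurt recombination, the opposite of what I see. Two siRNAs agreeing in two lines also makes an off-target effect improbable.

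I would conclude that MLK4 is needed for efficient non-homologous end joining in both lines, with depletion roughly halving reporter repair, while homologous recombination shows no appreciable dependence at this degree of knock-down. That supports a selective contribution to end joining, although it does not tell me whether MLK4 acts directly on the repair machinery.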